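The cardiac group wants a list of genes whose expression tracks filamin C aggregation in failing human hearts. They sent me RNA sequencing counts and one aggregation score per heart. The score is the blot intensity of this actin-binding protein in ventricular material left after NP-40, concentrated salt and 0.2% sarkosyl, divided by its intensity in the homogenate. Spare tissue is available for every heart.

My regression depends on what that score measures. Actin withstands this treatment, probably carrying functional filamin C with it, so hearts with more aggregates could score lower and my associations could have the wrong sign. Dividing by total protein cannot separate the pools. I will request new pellets, washed hard enough that a pilot blot shows no actin yet still detects a known aggregate. Filamin C in those pellets becomes my outcome, scored blind as present or absent if faint. Any gene list from the current scores may chiefly describe cytoskeletal attachment.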